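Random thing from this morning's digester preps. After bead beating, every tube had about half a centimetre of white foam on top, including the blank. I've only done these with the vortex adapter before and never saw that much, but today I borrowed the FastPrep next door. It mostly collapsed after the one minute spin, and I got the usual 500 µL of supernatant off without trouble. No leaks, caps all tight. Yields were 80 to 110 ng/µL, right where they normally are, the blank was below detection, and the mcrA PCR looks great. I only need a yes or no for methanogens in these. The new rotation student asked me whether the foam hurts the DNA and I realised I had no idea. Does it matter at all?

No, the foam doesn't matter here. It's detergent in the lysis buffer whipped up with air, which is why the blank foamed too, and the FastPrep shakes much harder than a vortex adapter. Your normal yields, clean blank and good mcrA PCR show that the preps are fine for a yes or no on methanogens.

You can tell the student that foam is mainly a handling nuisance, since it can make the supernatant harder to recover or wet the cap and spread sample between tubes. Hard bead beating does shear DNA, but the fragments are normally still far longer than an mcrA amplicon. Keep spinning before you open the tubes, and if the foam ever gets in the way, spin for another minute or two.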